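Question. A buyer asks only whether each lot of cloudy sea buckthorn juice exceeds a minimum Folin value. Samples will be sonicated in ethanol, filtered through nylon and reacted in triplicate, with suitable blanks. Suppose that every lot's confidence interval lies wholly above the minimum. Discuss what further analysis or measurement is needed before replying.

Model answer. Part of each sample is discarded before measurement, which lowers a total whenever that part contains some target. Microbes collected from seawater are undercounted in this way when the smallest escape the filter.

In cloudy juice, filtering before the reaction can reduce Folin values by about a quarter, probably by removing particle-associated compounds. Estimating the full response, or ranking lots, would call for reacting first and filtering afterwards.

To change this decision, however, the error would have to carry a lot across the threshold. It acts downward, and every lot passes despite it. No repeat assay or correction is needed. Report that all lots exceed the minimum, stating that clarified extracts were measured.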